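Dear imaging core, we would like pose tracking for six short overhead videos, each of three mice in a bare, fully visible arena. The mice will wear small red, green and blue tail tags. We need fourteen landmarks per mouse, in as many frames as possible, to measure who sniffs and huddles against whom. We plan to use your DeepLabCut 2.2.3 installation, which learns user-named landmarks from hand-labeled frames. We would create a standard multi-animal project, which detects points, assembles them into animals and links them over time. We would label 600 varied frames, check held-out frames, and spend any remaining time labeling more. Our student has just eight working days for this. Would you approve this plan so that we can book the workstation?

Three mice suggest a multi-animal project, so my first inclination is to approve. Where could it fail? The arena is bare and fully visible, which removes scenery and exits as problems. Six hundred frames should be ample for six short videos. In fact, at 42 points each, that is 25,200 placements, which could consume half the student's time.

The harder issue is that the measurements happen when mice touch. After detecting points, the pipeline must assemble bodies and link them over time, and huddles are where those steps tend to drop points or swap animals. Held-out frames could show excellent detection while the final tracks fail during sniffing. More labeling would not necessarily repair that, and the discovery would come late.

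Do they need those steps at all? The tags make the mice permanently distinguishable, and landmark names are arbitrary. A single-animal project could learn 42 landmarks, such as red nose, green nose and blue nose. Each would get a position and confidence in every frame, with no assembly or stitching to discard it, and an identity error would not propagate.

Against that, the tags are small and far from the noses, so the network might confuse heads in a huddle. Its wide field of view and the fixed arena are in its favor, but the risk is real. I also know that this version offers identity learning in multi-animal mode. That could reduce swaps, although it still depends on assembly, so it is my fallback. On balance, I am moderately confident that color-specific landmarks will yield more usable frames.

I will approve the booking with a changed plan: a single-animal project with 42 landmarks named by tag color. The student should label about 200 frames, rich in contact, and by day three or four inspect continuous held-out sniffing and huddling clips for missing points and wrong identities. If identities hold, the remaining time goes to correcting failed frames. If they do not, the same labels can be converted for multi-animal training with identity enabled, while there are still days left to use it.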